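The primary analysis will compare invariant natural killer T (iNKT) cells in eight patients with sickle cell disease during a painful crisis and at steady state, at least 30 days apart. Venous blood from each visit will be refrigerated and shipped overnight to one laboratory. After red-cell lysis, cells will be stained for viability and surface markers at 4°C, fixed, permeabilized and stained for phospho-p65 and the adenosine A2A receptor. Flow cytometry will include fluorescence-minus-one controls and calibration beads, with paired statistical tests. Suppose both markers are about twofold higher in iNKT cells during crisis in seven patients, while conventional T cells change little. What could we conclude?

The main concern is the overnight delay before fixation, because p65 phosphorylation can change quickly and receptor levels can drift. However, both visits receive the same handling, so a general storage effect would not create a paired difference. To explain the result, storage would have to act selectively on crisis samples, and on their iNKT cells, in seven of eight patients.

Crisis blood could conceivably contain mediators that stimulate iNKT cells in transit, which unchanged conventional T cells would not exclude. Yet refrigeration strongly suppresses signalling and new protein synthesis, making a doubling of A2A receptor in the tube unlikely, especially as permeabilized staining is largely insensitive to receptor redistribution. Loss of phosphorylation is more plausible and would tend to blur a difference. The stable conventional T cells and bead calibration also argue against general staining or instrument shifts.

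The reasonable conclusion is that painful crisis is associated with increased NF-κB activation and A2A receptor expression in circulating iNKT cells, preferentially over conventional T cells. The twofold size applies to shipped samples and may differ from that in fresh blood. The data do not establish that NF-κB drives the receptor increase or that iNKT activation causes the crisis.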